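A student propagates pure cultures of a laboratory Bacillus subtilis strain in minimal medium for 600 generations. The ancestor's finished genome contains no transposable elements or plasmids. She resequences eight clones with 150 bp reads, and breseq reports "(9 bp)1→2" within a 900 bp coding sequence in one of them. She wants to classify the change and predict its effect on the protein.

Question 1. When can such a call stand for something much larger?

Answer. Where insertion sequences are active, breseq may report only the target bases that an element duplicated, leaving out the element between them.

Question 2. Does that concern apply to her clone?

Answer. It does not. The ancestor has no transposable elements, and pure culture offers no source of one.

Question 3. What should she record?

Answer. She should count one small tandem duplication. The gene becomes 909 bp and stays in frame, gaining three amino acids unless the new junction creates a stop codon.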